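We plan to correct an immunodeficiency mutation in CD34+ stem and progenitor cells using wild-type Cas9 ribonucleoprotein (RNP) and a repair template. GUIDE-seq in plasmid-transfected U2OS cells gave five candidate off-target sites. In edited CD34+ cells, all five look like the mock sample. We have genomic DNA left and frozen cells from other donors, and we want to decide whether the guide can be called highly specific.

Start with what creates a GUIDE-seq hit. Cas9 must cut a site in U2OS cells, repair must insert the tag, and the library must recover that event. An infrequent break can go unrecorded.

An indel in a CD34+ cell arises under different delivery, chromatin and repair, so sites need not keep their rank. Although plasmid expression generally causes more off-target editing overall, a site that is quiet in U2OS cells can be edited in CD34+ cells. Five negatives therefore cannot clear the guide. We need candidates chosen independently of the cell line, and sequence similarity supplies them. The steps follow from this.

1. Run a genome-wide search with a tool such as COSMID, initially allowing up to three mismatches in the 19 PAM-proximal bases.
2. Merge the predictions with the five hits, expecting dozens of sites. Keep those that were negative in U2OS cells, since removing them would restore the original blind spot.
3. Deep-sequence the entire panel in CD34+ cells edited with the intended nuclease, dose and delivery. This step matters most, because it measures both kinds of candidate in the cells a patient would receive.
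4. Set each site's background from matched controls, since amplification and sequencing errors vary by locus. Real editing may be only a few tenths of a percent, so repeat weak signals in independent donors, including patients if possible.
5. If a site is edited, try high-fidelity Cas9 and resequence it. Check that on-target indels, template integration and viability hold up.
6. Report how sites were nominated, how many were tested with each nuclease, and the detection limit.

Evidence for such misses is limited and does not show that prediction generally beats GUIDE-seq, so both lists stay. The panel will test for misses with this guide, although it cannot cover every site, and short amplicons overlook large deletions and rearrangements.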